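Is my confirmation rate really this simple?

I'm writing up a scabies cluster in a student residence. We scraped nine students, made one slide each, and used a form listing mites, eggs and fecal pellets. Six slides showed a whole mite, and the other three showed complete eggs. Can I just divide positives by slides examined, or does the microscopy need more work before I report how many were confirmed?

Yes, just divide. A form like yours can lose cases when a slide holds nothing but cut-up mites or hatched shells and the reader calls it negative. Every one of your slides had an intact mite or egg, so there are no negatives to reclassify, and rereading for pieces could not change the answer.

Report that microscopy confirmed scabies in nine of nine students sampled (100%), six by mites and three by eggs. Say how you chose whom to scrape, since the figure describes only those students.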